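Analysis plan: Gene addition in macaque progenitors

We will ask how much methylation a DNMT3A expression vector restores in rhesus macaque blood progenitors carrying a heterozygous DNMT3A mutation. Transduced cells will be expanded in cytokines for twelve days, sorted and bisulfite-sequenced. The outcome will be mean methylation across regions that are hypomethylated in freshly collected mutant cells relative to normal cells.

Reporting the whole rise since collection would assign any background gain to the transgene. Dnmt3a R878H/+ mouse marrow cultured for two weeks with empty vector is more methylated at affected regions than fresh mutant marrow, so inactive constructs can appear partly effective. Whether macaque cells behave similarly is unsettled, so we will measure their baseline. Each preparation will be split between DNMT3A and empty vector, cultured identically, sorted on day 12 and scored at the same regions. The primary endpoint will be DNMT3A-arm methylation minus empty-vector methylation within each donor.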